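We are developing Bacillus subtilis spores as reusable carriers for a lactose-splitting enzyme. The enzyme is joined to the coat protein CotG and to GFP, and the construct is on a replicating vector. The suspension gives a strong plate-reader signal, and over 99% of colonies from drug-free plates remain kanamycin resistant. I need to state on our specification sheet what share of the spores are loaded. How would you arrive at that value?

Get the value by scoring individual spores. A plate reader cannot distinguish uniform loading from a bright subset, and resistance shows only that viable spores carry the marker. Plasmid-based fusions can leave a sizable share dark even at your retention level.

Mark 300 spores in brightfield, then judge their GFP signal against untagged spores, which have some autofluorescence. Report p = fluorescent/n, with standard error sqrt(p(1 − p)/n), where n is the number scored. Repeat across independent batches and measure retention in each. Any dark fraction exceeding the drug-sensitive fraction is not explained by marker loss.

If uniformity matters, place one copy at amyE, keeping the cotG promoter and ribosome binding site, and count again. Integrated exosporium fusions tend to be dimmer but label more than 90% of spores. That experience comes from one species and may not carry over to your coat protein, so let the counts decide. Check unfused GFP for adsorption, and assay the enzyme separately, because fluorescence does not establish activity.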